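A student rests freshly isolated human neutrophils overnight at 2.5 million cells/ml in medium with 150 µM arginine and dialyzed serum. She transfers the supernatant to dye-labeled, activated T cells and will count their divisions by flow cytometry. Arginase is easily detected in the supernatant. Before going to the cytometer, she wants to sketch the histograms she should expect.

Neutrophils release a small T cell stimulant within minutes, whereas their arginase needs about 48 to 72 hours of conditioning to dominate.

**What should she sketch?** She should draw more dye dilution than in activated medium controls, because overnight supernatant can boost division without any inhibitor.

**Why doesn't the arginase reading predict suppression?** It measures capacity under optimized conditions. Actual arginine depletion takes days.

**How can she check?** Evidence for these timings is limited, so she should compare 30-minute and 24-, 48- and 72-hour supernatants, conditioned with and without an arginase inhibitor.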